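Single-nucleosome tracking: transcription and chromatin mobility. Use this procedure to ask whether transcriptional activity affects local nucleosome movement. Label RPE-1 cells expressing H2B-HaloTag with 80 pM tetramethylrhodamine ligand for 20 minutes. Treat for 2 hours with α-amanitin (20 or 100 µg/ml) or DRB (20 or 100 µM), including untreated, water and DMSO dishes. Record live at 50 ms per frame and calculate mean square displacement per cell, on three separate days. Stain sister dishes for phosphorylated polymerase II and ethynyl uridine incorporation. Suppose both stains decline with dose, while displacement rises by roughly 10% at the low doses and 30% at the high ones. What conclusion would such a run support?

The two inhibitors act differently: α-amanitin binds polymerase II and promotes its degradation, whereas DRB inhibits the kinase activity needed for productive elongation. Their agreement makes an unrelated drug effect unlikely, the vehicle dishes account for the solvents, and the stains confirm graded inhibition within the two hours.

Stopping RNA synthesis might nevertheless change the medium around the nucleosomes, by reducing crowding or altering free magnesium. To explain a 30% rise in displacement, that change would have to be substantial. Two hours of inhibition depletes nascent transcripts, but leaves most nuclear protein, chromatin and stable RNA in place. Free magnesium is buffered by ATP and many other ligands and exchanges with the cytoplasm, so a large shift is unlikely. Local loss of nascent RNA could contribute, but that is itself a consequence of reduced transcription. It would affect the explanation of the link without undermining the link being tested.

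Such a run would support the conclusion that transcriptional activity normally restrains local nucleosome movement in RPE-1 cells, on average and over the subsecond timescales tracked. Inhibition loosens that restraint in a dose-dependent way, by roughly 10% in mean square displacement at the low doses and 30% at the high ones. Tethering by active polymerase complexes is a plausible mechanism, although these measurements do not separate it from a contribution by their associated RNA.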